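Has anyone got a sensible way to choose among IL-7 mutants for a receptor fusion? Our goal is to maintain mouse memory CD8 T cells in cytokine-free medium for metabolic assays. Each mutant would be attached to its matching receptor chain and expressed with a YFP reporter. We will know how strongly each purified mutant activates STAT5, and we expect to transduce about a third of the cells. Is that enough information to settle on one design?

You will need to compare the fusions themselves. A ligand that looks too weak in solution can be the one that works when attached, while a potent relative supports cells badly. This is established for a single orthogonal IL-2 pair in cultured mouse regulatory T cells, with no known mechanism. Whether IL-7 behaves similarly is something your screen must answer.

Take selective mutants from the weak and strong ends and give each the same assortment of linkers, since the best connector varies with the ligand–receptor pair. Don't sort after transduction, because the YFP-negative majority is your internal comparison. Remove cytokine and include receptor-only, starved and supplemented cultures.

For each design, compute the YFP-positive fraction on day five of withdrawal over the fraction on day one. Trust that over an isolated phospho-STAT5 signal, which can occur without good support. Also stain the YFP-negative cells for phospho-STAT5, as an unchanged fraction could mean that the fusion feeds everyone. Settle on the design with the strongest enrichment and no neighbor activation.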